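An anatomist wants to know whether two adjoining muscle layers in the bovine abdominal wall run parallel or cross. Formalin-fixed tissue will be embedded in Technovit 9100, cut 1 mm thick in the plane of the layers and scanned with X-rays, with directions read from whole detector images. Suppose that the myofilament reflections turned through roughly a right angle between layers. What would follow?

Native organisation is being inferred from treated tissue, and reagents can deform what they preserve. Fixed sturgeon sperm heads, for example, swell in certain stains and give false sizes. Such changes mislead when the answer depends on the property that has changed.

Technovit 9100 can silence the peaks of robust collagen while leaving the myofilament reflections at about 1.4 times their native distance from the beam centre. That would spoil a collagen map or a native spacing.

This question uses only the reflections' direction around the centre. Moving outward does not hide them on a whole image, and shrinkage cannot turn parallel layers through a right angle. The anatomist should draw each fibre axis perpendicular to its equatorial reflections, as usual, and conclude that the layers cross.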